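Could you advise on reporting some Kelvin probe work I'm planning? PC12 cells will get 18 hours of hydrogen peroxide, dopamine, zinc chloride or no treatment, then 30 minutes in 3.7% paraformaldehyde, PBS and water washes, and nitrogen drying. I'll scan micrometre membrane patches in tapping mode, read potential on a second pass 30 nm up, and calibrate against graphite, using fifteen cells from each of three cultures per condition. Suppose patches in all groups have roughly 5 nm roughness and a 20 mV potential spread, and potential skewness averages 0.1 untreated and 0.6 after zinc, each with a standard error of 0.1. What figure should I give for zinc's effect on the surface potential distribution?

A Kelvin probe records the bias that nulls the electrostatic signal between tip and sample. Here that reflects charges and dipoles on a fixed, dried cell surface. Skewness is unaffected by a constant offset or positive scale factor, so graphite calibration errors have little influence, although reversing the voltage convention reverses its sign.

Topography could produce a tail in the potential histogram if bumps and hollows altered the tip's coupling. However, the null is independent of capacitance to first order, and the second pass follows the contour at 30 nm, six times the roughness. With a 20 mV standard deviation, raising skewness by 0.5 requires an extra third moment of about 4,000 mV³. An independent height artefact with a skewness of one would need a spread of roughly 16 mV, accounting for most of the map's variance. That is implausibly large for such gentle relief, particularly with roughness and potential spread unchanged between groups. Equal roughness does not guarantee identical shapes, but the paired height and potential maps would readily reveal coupling that strong.

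Dried salts or zinc-containing deposits could also create a tail. The water washes remove soluble residue, and substantial deposits would tend to increase roughness or potential spread, neither of which occurs. If zinc had no effect on the surface's electrical pattern, these similarly rough, identically processed samples should both give skewness near 0.1.

The figure to report is an increase in potential skewness of 0.5, with a standard error of 0.14, obtained by combining the two errors in quadrature. If those errors come from three independent culture means per group, the 95% confidence interval is about 0.1 to 0.9. This dimensionless change describes a more pronounced tail towards positive potentials, at an unchanged spread of about 20 mV, in fixed, dried PC12 cells after zinc treatment.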